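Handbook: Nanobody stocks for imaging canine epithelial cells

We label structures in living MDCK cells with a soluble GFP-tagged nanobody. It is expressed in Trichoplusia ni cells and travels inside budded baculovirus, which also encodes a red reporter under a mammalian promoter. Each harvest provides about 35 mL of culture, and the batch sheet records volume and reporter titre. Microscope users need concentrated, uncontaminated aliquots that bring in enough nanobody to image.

Vector concentrates are customarily filtered last, but this can greatly weaken delivery of untethered protein while leaving a respectable titre on the batch sheet.

1. Spin the harvest for 10 minutes at 4,000 × g to remove cells.
2. Filter now, through 0.45 µm PVDF. Dilute supernatant treated this way yields useful stocks, though some loss is possible.
3. Concentrate for 90 minutes at 80,000 × g, using sterile tubes because no later step removes contaminants.
4. Ease the pellet into 1 mL of ice-cold sterile PBS, pH 7.4, to spare the envelopes.
5. **Dispense without a second filtration.** This matters most for preserving delivery. Refrigerate at 4 °C for no more than two weeks.
6. Culture a sample, since asepsis can fail, and replace contaminated lots.
7. Measure cellular GFP at 4–8 hours and red reporter at 24 hours, because protein and DNA delivery can diverge.

No safe pore size or standard loss factor is known. If final filtration is compulsory, measure its cost on a split stock at equal, non-saturating transducing units per cell.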